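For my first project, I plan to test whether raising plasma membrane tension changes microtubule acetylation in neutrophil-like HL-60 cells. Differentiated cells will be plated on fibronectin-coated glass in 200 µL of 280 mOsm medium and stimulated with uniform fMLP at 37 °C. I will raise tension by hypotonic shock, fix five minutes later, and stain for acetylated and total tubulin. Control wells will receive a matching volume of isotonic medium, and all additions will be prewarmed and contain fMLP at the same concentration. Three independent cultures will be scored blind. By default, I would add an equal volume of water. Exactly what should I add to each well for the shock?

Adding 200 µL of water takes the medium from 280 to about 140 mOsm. Your question concerns tension, though, so you need to know whether that drop is enough to raise it. Neutrophil-like cells have wrinkled surfaces and can adjust their volume, which could absorb some of a shock, but this doesn't tell you how much. What has been seen in limited testing, and could not be predicted from your plan, is that fMLP-stimulated HL-60 cells can ride out 140 mOsm with tension and polarity unchanged, while 70 mOsm can increase tension and abolish polarity. Findings vary between labs, so treat that as a starting dose to verify. With the equal volume, you risk concluding that tension has no effect without ever having raised it.

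Add 600 µL of prewarmed water, containing your usual fMLP concentration, to the 200 µL in each shock well. That gives 70 mOsm and needs a well holding 800 µL. Give controls 600 µL of isotonic medium with fMLP. First image a spare well through the five minutes: cells should stay intact but lose their leading edges. If you can borrow the equipment, tether force before and after dilution is the more direct check.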